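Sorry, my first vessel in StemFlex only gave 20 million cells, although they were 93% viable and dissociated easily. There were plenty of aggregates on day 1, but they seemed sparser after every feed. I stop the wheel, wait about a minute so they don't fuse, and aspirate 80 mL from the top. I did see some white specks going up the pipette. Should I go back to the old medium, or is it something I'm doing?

It's most likely the feeds, so I'd keep the StemFlex for now. Those white specks were almost certainly aggregates. A minute is too short for small ones to settle, and losing some each time fits a thinning culture with healthy cells at harvest.

Next run, let them settle for about 5 minutes, extending toward 10 if you can still see specks in the upper liquid. A pause that short rarely causes much fusion, and you can shorten it as they grow. Use a serological pipette rather than vacuum, keep the tip just under the surface and follow the level down slowly. Restart the wheel as soon as you've fed. For the first feed, when aggregates are smallest, consider changing only half the medium.

Collect the spent medium in conical tubes and look at some under the microscope, which will confirm the loss straight away. If there are aggregates, spin at about 100 g for 1 to 2 minutes and return them gently with a wide-bore pipette.

If the spent medium is clear but yield stays low, count a well-mixed, dissociated sample daily and track aggregate size. A low day 1 count points to seeding survival, while aggregates that stop growing point to feeding or medium. That's when a side-by-side run with the old medium is worthwhile.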